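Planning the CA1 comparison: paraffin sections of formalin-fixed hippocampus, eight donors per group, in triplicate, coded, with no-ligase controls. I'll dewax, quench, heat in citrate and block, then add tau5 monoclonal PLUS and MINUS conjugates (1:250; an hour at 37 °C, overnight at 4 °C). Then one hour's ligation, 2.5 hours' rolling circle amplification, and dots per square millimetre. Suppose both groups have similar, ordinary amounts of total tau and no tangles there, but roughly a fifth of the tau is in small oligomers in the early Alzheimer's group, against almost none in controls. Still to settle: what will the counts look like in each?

The early Alzheimer's sections should give clearly more dots per square millimetre, scattered through tissue with no tangles. Controls should give a lower baseline, and the no-ligase sections should be nearly blank.

The difference comes from using the same monoclonal on both probes. Each tau molecule has one tau5 epitope, so a monomer can hold a PLUS or a MINUS conjugate, but not both. A circle forms only when opposite probes sit within a few tens of nanometres. An oligomer supplies neighbouring epitopes, and amplification turns a successful ligation into a visible dot, so no tangle is needed.

Could ordinary tau molecules lie close enough to mimic this, for instance along microtubules? Some will, and the no-ligase sections won't measure that contribution. However, both groups have similar total tau, so both have similar opportunities for chance pairing. To hide the difference, those pairs would have to swamp the oligomer signal or fill the field with merged dots. That is unlikely in fixed paraffin tissue, where only a small fraction of epitopes end up carrying a productive probe, and placing a fifth of the tau in oligomers creates a large pool with guaranteed close neighbours. Chance pairing should reduce the fold difference while leaving its direction intact.

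The counts won't translate into a percentage of oligomeric tau. Some epitopes will be masked, some pairs will be PLUS with PLUS or MINUS with MINUS, and oligomers of different sizes can each give one dot. I therefore can't predict an exact ratio.

I'll average the three sections from each donor and compare eight values against eight, keeping development time and counting thresholds fixed. I expect some spread between donors, with the early Alzheimer's group sitting higher.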